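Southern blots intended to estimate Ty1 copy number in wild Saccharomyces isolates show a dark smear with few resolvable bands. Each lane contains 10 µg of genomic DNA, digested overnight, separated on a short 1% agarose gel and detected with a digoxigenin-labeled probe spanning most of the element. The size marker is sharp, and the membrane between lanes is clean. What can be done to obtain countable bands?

The likeliest problem is too many overlapping fragments, since a nearly full-length probe detects both junctions, internal fragments, Ty2 and, if it includes LTR sequence, hundreds of solo LTRs. Switch to a 0.5 to 1 kb probe that excludes the LTRs and lies between one end of the element and the nearest site for your enzyme, so each copy gives one junction band. PvuII with a POL probe downstream of its last site is a common choice, although a GAG probe with a suitable enzyme discriminates better against Ty2.

Overloading and the short gel probably add to it. Load 1 to 2 µg on a 20 to 25 cm, 0.7% gel and run overnight at 1 to 1.5 V/cm. Wash at 65 to 68°C in 0.1× SSC with 0.1% SDS, and take several short exposures.

Before reblotting, check cut and uncut DNA on a stained gel, because a sharp marker says nothing about sample quality. Smeared uncut DNA needs a fresh preparation, while digested DNA remaining near the top needs cleanup and redigestion. A clean band on reprobing the old membrane for a single-copy gene rules out both.

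Include S288C, with about 32 copies, as a benchmark, and confirm counts with a second enzyme. Above roughly 20 to 25 copies, bands comigrate, so droplet digital PCR or sequencing depth is more reliable.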